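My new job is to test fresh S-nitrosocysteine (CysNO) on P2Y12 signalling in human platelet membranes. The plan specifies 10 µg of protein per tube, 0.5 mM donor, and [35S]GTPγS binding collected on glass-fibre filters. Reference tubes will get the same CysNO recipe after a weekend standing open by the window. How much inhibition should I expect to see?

Everything will be measured from a mixture that has lost one ingredient and may have gained others. Such a blank can imitate the treatment and swallow its effect. I remember that when people measure particle capture by engineered bacteria, particles stripped of the target protein can still cling, probably through their sugars, making real capture look small.

My weekend solution could do likewise. In rat brain sections, two-day-old CysNO leaves almost no receptor response, probably because of decay products, whereas fresh donor lowers some responses and raises muscarinic ones. I can only suspect this in platelet membranes. If it holds, I would see little inhibition, or apparent activation, even with a working donor.

I cannot count old stock as inert just because its colour has gone. I will run it as a separate treatment beside untreated and pH-matched vehicle tubes, each with basal binding, and include a second receptor. Inhibition will be measured from untreated membranes. A specific effect should recur with fresh S-nitrosoglutathione and disappear with 1 mM dithiothreitol during labelling.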